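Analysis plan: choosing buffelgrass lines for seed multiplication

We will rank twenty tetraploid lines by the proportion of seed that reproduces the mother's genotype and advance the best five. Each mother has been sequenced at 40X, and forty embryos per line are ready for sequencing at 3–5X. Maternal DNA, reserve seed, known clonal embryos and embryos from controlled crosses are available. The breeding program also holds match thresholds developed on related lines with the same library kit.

The ranking depends most on how well each mother matches herself at low coverage. Some genotypes show enough background mismatch to make clones look outcrossed, even when ploidy, depth and kit are unchanged. The existing thresholds could therefore put our best line last.

1. We will prepare three independent libraries from every mother alongside her embryos, at their coverage, together with the clonal and sexual controls. Downsampled reads will serve only to tune filters, since they omit variation between libraries.

2. We will retain confident biallelic SNPs with at least 10–12 reads, thinned to one per kilobase. Percentage match, 100 × matching sites / compared sites, will be calculated separately at maternal homozygous and heterozygous sites, requiring at least 50 of each.

3. We will plot replicates by mother before pooling, and model any low group separately. A wholly failing family without usable replicates will remain unranked until they are run.

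4. Both cutoffs will come from fifth-percentile quantile regression on replicates and known clones, testing coverage and control type as predictors.

5. Real clones can score below replicates. For groups lacking known clones, we will lower the heterozygous cutoff by the fifth percentile of ordinary replicates minus that of known clones.

6. Passing both cutoffs will suggest a clone, although a selfed unreduced egg could also pass. Failing only the heterozygous cutoff will suggest selfing, and failing both, outcrossing. Failing only the homozygous cutoff will suggest an outcrossed unreduced egg or a genetically similar father.

7. We will check unusual families and borderline calls against flow cytometric embryo-to-endosperm ratios from the same harvest. Cutoffs based on few replicates are uncertain, and recalibration can still miss clones.

8. We will rank lines by clonal embryos divided by classified embryos, with confidence intervals, noting that about 5% of clones fail each cutoff by design. Ranks will remain provisional wherever cytometry disagrees.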